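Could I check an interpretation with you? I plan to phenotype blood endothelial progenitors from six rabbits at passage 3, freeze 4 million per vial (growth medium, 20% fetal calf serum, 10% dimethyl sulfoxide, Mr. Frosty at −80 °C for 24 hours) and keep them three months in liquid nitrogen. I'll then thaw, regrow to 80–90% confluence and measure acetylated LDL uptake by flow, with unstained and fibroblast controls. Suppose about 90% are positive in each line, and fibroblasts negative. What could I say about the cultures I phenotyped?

The cells measured differ from those phenotyped by a freeze, a thaw and a few further divisions. The first question is whether these steps could create the result. Dimethyl sulfoxide and thawing kill some cells and temporarily disturb membranes and endocytosis, and neither control would cancel that effect. However, the freezing protocol is conventional, three months in liquid nitrogen causes negligible deterioration, and regrowth allows acute injury to resolve. Lasting damage would also be more likely to reduce uptake than to confer it.

Selection could work in the other direction if positive cells survived or grew better. Turning a culture that was only 30% positive into one that is 90% positive would require roughly a twentyfold advantage. That is unlikely over one ordinary recovery, particularly in all six lines, and contaminating fibroblast-like cells would tend to gain ground. Modest shifts in percentage remain possible, but would not change the interpretation.

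The comparison with fibroblasts has a separate limit. Together with unstained cells from each line, it argues against autofluorescence and indiscriminate labelling, but macrophages also take up acetylated LDL. Monocyte-derived cells are a real concern in early blood cultures, yet they divide poorly and are unlikely to dominate after three passages and regrowth to near confluence. The passage 3 phenotype can settle this if it includes endothelial and leukocyte markers.

It is therefore reasonable to conclude that the phenotyped cultures very probably consisted mainly of cells able to take up acetylated LDL, supporting endothelial identity alongside their markers. The result should be reported as about 90% positive after cryopreservation and regrowth in lines from all six rabbits. It does not give the exact percentage before freezing or establish progenitor capacity, but banking is no reason to discount it as evidence about those cultures.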